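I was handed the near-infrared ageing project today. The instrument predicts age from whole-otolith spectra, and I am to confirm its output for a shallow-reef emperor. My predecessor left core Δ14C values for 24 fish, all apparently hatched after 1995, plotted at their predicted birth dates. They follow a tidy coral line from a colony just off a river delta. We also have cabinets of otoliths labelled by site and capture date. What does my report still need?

I need to know whether our fish actually record that line, and tidiness cannot tell me. My instinct says delta water lowers the coral, but it could still read high. If so, matching it means the instrument underestimates age by (coral − otolith Δ14C)/|slope|, around two years per 5‰.

So I will measure the difference. From the cabinets I will sample 25 to 30 adult edges across sites and three decades, date each to the middle of its growth, and regress Δ14C on date. I will compare both lines' slopes and levels, then retest the predictions against ours.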